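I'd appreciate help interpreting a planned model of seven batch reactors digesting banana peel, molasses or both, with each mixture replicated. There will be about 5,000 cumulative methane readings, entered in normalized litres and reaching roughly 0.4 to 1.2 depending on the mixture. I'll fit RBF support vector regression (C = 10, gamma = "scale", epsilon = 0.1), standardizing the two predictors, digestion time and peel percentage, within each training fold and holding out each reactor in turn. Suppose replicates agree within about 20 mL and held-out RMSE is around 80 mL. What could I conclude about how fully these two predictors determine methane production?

An 80 mL prediction error beside 20 mL replicate agreement seems to suggest a missing predictor. However, replicates share the same time and peel percentage, so their agreement already indicates that little varies once those are fixed. Simply predicting a held-out reactor from its sibling's curve should give an error of roughly 20 mL.

The extra error points to the model's settings. Epsilon is expressed in the units of the response, and only the predictors are standardized. Normalized litres are gas volumes corrected to standard conditions, so epsilon = 0.1 means that errors up to 100 mL carry no penalty. That is five times the replicate disagreement and about 8 to 25% of final production. The regression seeks the flattest function that stays within this band, tending to overpredict low values and underpredict high ones. Long stretches can lie near the band's edge, making an RMSE around 80 mL unsurprising even with noiseless data. More readings or a larger C will not remove errors inside the band.

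The 80 mL therefore most likely reflects the preset tolerance and cannot measure how fully the predictors determine methane production. Refit with epsilon around 0.005 to 0.01 L, keeping any tuning within the training reactors, and compare with the sibling-curve baseline. Error should fall substantially towards the replicate level, although a sharp early rise may also require a larger gamma. The replicates themselves suggest that time and mixture determine production to within about 20 mL for these mixtures, this inoculum and these conditions.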